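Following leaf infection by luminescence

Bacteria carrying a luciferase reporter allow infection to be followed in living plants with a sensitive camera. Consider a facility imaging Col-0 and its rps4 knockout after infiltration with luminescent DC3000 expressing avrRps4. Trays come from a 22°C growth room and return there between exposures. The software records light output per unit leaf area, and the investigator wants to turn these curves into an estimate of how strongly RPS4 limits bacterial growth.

The most consequential setting in this experiment is the plants' temperature. At 22°C, Columbia can compensate for missing RPS4, partly through the accession-specific gene SNC1. The two curves may then overlap however sensitive the camera is. At 24°C, compensation can collapse while RPS4 remains effective, making the knockout fully susceptible. By 28°C, resistance fails in wild type as well.

Begin, therefore, by raising and infecting the plants at 24°C. Record temperature at rosette height in both the growth space and the imaging box. Keep humidity at 70% and provide eight-hour days at a constant intensity within 90–140 µmol photons/m²/s. The window derives from one receptor in one laboratory and has not appeared consistently elsewhere, so verify it with a 22°C cohort, run afterward if space is short.

Infiltrate four-week-old plants of both genotypes with effector-carrying or empty-vector reporter bacteria at 5×10⁴ CFU/mL. Measure on days 0, 2 and 4. Calibrate light against plate counts at each temperature, and use plating wherever the signal is too faint, particularly on day 0. With readings converted to counts, calculate:

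Protection = mean log10 count (empty vector) − mean log10 count (avrRps4)

Nonredundant contribution = wild-type protection − knockout protection

Next, examine the pattern. Strong, matching protection calls for a slightly warmer run before any claim of redundancy, although warming cannot remove every backup. An unprotected wild type points to too much heat or a technical failure. A mutant that limits even the empty-vector strain has heightened basal defense.

To trace the compensation, image wild type, rps4, a knockout of a candidate such as SNC1 or RPS4B, and the double mutant at both temperatures. Confirm differences in independent experiments, and label every curve with its accession and temperature.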